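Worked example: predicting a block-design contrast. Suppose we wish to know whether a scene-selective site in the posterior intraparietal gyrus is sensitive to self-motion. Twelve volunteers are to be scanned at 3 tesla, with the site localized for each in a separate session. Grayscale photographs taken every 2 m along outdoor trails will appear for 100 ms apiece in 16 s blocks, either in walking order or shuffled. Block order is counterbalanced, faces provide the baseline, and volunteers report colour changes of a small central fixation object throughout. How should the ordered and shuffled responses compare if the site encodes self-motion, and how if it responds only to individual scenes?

A site encoding self-motion should respond more to ordered than to shuffled blocks, whereas a site responding only to individual scenes should respond about equally to both. Either way, both should exceed the face baseline.

The photographs and presentation rate are matched, but only walking order implies travel along a trail. Could ordered blocks simply attract more attention? That would require a substantial shift in engagement, yet the same fixation task occupies volunteers throughout, and the abrupt changes in shuffled blocks also draw attention. It is therefore unlikely to drive the contrast. If anything, similar successive views cause adaptation, slightly lowering a purely scene-driven response to ordered blocks. A clear ordered advantage thus supports sensitivity to self-motion.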